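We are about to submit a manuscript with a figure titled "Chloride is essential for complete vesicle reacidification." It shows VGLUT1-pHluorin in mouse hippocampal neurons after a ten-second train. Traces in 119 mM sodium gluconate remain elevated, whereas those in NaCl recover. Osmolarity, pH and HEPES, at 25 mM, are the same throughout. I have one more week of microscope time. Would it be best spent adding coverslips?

Spend the week comparing chloride, gluconate and methanesulfonate in both 5 and 25 mM HEPES. More replicates cannot settle this, because removing chloride makes the final vesicle pH sensitive to internalised buffer, even when every bath contains the same amount. The elevation may vanish in methanesulfonate or lightly buffered gluconate.

Also measure how quickly retrieved vesicles darken during a pH 5.25 surface quench. If only the slowing survives every substitution, retitle the figure "Chloride accelerates vesicle reacidification." Support for this pattern is still sparse, which is another reason to check directly.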